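Can adding more of a compound make it look weaker? It can when soap-like molecules are tested for binding to bacterial lipids by displacing a fluorescent dye. The glow climbs and then declines, probably as mixed clusters capture and dim the dye. More generally, substances that shun water need not give their largest response at their largest dose.

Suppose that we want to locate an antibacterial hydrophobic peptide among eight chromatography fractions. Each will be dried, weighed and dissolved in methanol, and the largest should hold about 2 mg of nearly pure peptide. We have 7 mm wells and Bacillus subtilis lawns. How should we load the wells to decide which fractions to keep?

Concentrating a greasy material invites the same downturn, with zone width in place of fluorescence. The richest fraction could look empty while its dilute neighbours inhibit, and we would discard most of the product.

A hydrophobic peptide's zone can vanish altogether at ten times its best dose. The cause is unknown and the evidence comes from one compound, so the turning point must be found afresh. Load every fraction at 0.05, 0.5, 5, 50 and 100 µg, always in 50 µL. Use twofold steps to locate where inhibition starts and stops. Keep any fraction that inhibits at any dose, even if its heaviest wells are blank.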